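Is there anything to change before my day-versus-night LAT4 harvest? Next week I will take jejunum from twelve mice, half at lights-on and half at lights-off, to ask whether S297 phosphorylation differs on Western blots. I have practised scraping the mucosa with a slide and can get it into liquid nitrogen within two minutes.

**Best answer:** Replace the scraping with cold EDTA isolation of villi. Even promptly frozen scrapings can yield badly degraded LAT4, probably because torn cells meet digestive proteases.

At 0–4°C, wash opened jejunum three times in calcium- and magnesium-free PBS, rotate it for 30 minutes with 2 mM EDTA, and invert it in fresh PBS to shed villi. Pellet and rinse these before lysis. Use protease and phosphatase inhibitors throughout.

Day–night phosphorylation differences remain detectable despite the wait. How much protein this saves is uncertain, so check for full-length LAT4 in a practice preparation.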